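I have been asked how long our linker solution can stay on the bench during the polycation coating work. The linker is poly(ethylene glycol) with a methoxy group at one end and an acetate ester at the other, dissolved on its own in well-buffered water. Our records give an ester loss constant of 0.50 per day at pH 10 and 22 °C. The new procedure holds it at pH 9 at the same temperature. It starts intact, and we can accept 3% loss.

Can I simply divide the rate by ten? That fails for 2-(dimethylamino)ethyl acrylate polymers, where lowering the pH protects far less than predicted, probably because neighbouring amines alter the esters' surroundings. Accumulating carboxylates probably also slow their later hydrolysis. This linker, though, has one ester on a neutral chain and no amines, and hydroxide attack dominates at both pH values. Ordinary scaling applies, giving 0.050 per day. The limit is −ln(0.97)/0.050, or about 0.6 days. I will tell the group to use it within fourteen hours.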